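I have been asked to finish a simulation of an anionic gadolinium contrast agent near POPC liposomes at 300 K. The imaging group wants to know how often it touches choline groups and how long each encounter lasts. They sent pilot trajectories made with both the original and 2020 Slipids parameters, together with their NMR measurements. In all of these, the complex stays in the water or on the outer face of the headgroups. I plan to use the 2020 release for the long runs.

Is there any reason to avoid the release with the better headgroups? There would be if the solute settled near the esters. In POPC, the update gains headgroup and glycerol accuracy at the cost of much poorer sn-1 order, false splitting of the C2 and C3 hydrogens, and esters at equal depth, all with an unchanged area. For a buried solute, I would check upper-chain order and whether sn-1 lies deeper, and probably choose the original.

This complex never gets that far in. Both pilots and the measurements keep it at the outer surface, and the question concerns choline alone. The ordinary choice holds, so I will proceed with the update.

1. I will equilibrate a solute-free bilayer with Verlet lists, particle-mesh Ewald and dispersion corrections, setting both cutoffs to 1.4 nm.

2. I will confirm headgroup and glycerol order by computing S = ⟨3cos²θ − 1⟩/2 per hydrogen, with θ measured between the C–H bond and the membrane normal, and averaging the absolute departures from NMR values.

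3. As routine validation, I will compare area per lipid, head-to-head thickness and Luzzati thickness with experimental values for 300 K. The last is the distance between the two planes where water has half its bulk density.

4. I will add the complex and its counterions, equilibrate again, and run independent replicas.

5. I will define contact by the first minimum in the radial distribution function between the complex and choline nitrogen. From that I will obtain contact fractions and encounter durations, with uncertainties from time blocks and replicas.

6. I will state which release I used and note that its weakness in the upper sn-1 chain lies outside the region analyzed.

None of these results depends on telling the two chains apart, so I see no need for a second production set. I can prepare the 2020 inputs today.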